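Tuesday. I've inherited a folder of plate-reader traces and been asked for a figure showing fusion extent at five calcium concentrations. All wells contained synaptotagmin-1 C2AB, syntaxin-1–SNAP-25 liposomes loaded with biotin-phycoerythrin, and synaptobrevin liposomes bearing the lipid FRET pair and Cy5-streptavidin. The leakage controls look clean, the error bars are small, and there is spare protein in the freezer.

I notice that every well has the same probe placement. With C2AB, reversing it can greatly weaken both readouts, and clean leakage controls can't warn me of that. I therefore need four fresh batches, giving each liposome type each probe set. I'll match sizes, lipid concentrations, protein incorporation and spectra, then run both pairings at every calcium concentration across independent preparations. My figure will show both curves. If they separate beyond preparation scatter, I can't label either, or their midpoint, as fusion extent. If they coincide, I'll move on to calibration.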